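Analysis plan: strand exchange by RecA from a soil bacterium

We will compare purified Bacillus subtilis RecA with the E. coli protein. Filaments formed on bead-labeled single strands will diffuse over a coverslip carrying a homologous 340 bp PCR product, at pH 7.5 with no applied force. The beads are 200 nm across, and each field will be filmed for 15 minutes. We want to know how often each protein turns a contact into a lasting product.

**Substrate amendment.** The PCR product will be replaced before recording. Short blunt duplexes barely react in this assay at pH 7.5, so even the reference protein would look inactive. We will anchor a 340-nucleotide strand, fully complementary to the invader, by its 5′ end. A centered 266-nucleotide partner will leave 37 bases unpaired at each end. The hybrid will be gel-purified, because bare anchor strands could capture beads without exchange.

**Endpoint.** Efficiency is the number of wash-resistant tethers divided by all encounters longer than 200 ms. Only tethers whose Brownian motion matches a full-duplex standard will be called products.

**Validation.** E. coli RecA should give an efficiency of roughly 10–20%. Protein-free, ADP and heterologous controls should stay within a few percent. Displacement will be verified separately by the release of beads attached to the outgoing strand.

**Interpretation.** These expectations rest on limited evidence for the E. coli enzyme, so a pilot will set the Bacillus sample size. Because exchange may begin by annealing at the tails, we will draw no conclusions about initiation within intact duplex.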